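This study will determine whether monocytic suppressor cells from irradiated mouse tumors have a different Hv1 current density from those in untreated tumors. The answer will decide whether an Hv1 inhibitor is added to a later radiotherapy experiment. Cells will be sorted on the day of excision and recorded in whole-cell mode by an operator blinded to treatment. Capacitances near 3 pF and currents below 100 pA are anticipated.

**Eligibility.** Neither tail reversal nor a fixed step amplitude will determine inclusion. Residual leak displaces reversal most in the smallest currents, so either filter would preferentially remove low-current cells and could conceal a group difference. Cells will need stable leak and baseline, signal clearly above subtraction error, and reversible suppression at bath pH 6.4, 6.2 and 5.7. These criteria are provisional, and pilot noise will fix their limits before unblinding.

**Acquisition.** Strongly buffered, impermeant-ion solutions will be at pH 6.2 internally and 7.4 externally. Cells held at −80 mV will receive two-second ramps from −60 to +150 mV every 10–15 seconds. A final application of 200 µM ClGBI should remove approximately 75% of current.

**Endpoint.** A line fitted to each sweep's linear, subthreshold segment (−60 to −30 mV) will be subtracted from that sweep. Current at +145 mV will be averaged across three stable baseline sweeps and divided by capacitance.

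**Comparison.** Groups will be compared using per-mouse means, with exclusions and undetectable currents reported separately. Because ramps are not steady-state measurements, a difference may reflect gating as well as channel number.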